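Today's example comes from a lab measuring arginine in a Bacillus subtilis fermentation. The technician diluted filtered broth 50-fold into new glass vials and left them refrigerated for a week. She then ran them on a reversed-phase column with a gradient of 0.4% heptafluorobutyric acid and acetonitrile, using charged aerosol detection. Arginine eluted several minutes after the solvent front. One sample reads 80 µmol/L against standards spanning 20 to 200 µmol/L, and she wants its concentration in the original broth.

Before we multiply, let us ask whether a week in new glass matters. There is a setting in which it matters a great deal. In anion-exchange chromatography with pulsed amperometric detection, arginine is barely retained. Unwashed glass gives an early peak at almost the same time, and the software counts both as arginine. The addition grows during storage and can reach a few micromoles per litre in a week. In that setting, you would inject stored water blanks and move your samples to polypropylene.

Now look at the separation she actually used. Heptafluorobutyric acid pairs with the positively charged arginine and holds it on the reversed-phase column. Her peak arrives minutes after the front, well away from the early material. The error requires overlapping peaks, and she does not have that overlap. The vial bias is negligible here, so she can keep her vials and do the ordinary calculation.

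First, she integrates arginine in the same way for standards and samples. Second, she checks that the calibration curve describes the standards well, remembering that an aerosol detector's response is often curved. Third, she confirms that the sample lies within the usable range. Her 80 µmol/L is bracketed by the standards and comfortably exceeds this technique's quantification limit of about 10 µmol/L. Fourth, she reviews the routine controls that any broth assay needs, namely uninoculated medium alone and spiked at three levels, looking for recoveries of 90 to 110%.

Finally, she multiplies by the dilution factor. Eighty micromoles per litre times fifty is 4,000 micromoles per litre, so she reports 4.0 mmol/L. She subtracts nothing for the glass, and she has no reason to repeat the run in plastic. A correction borrowed from the anion-exchange assay would only introduce an error into a sound result.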